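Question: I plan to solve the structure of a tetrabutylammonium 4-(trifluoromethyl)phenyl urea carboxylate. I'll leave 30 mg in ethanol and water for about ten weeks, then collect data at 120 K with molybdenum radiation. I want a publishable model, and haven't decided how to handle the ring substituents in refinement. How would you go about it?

Best answer: Your compound spends a long time dissolved before you look at it, and reactions can carry on throughout such a wait. Enzymologists meet this when an inhibitor stops working after standing with crude cell membranes, possibly because other enzymes consume it. Your growth period is that incubation, so building from the synthetic formula could put in atoms that have left.

Aryl CF₃ can convert to carboxylic acid under these conditions, though how often is unknown. Refine without the terminal atoms first. Two difference peaks about 123° apart on a planar carbon indicate carboxyl, while three peaks or a ring suggest CF₃. Check the mother liquor and washed crystals by negative electrospray for a 23.998 Da loss. Fit two unrestrained oxygens if conversion is confirmed, and split fluorines only if CF₃ is.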